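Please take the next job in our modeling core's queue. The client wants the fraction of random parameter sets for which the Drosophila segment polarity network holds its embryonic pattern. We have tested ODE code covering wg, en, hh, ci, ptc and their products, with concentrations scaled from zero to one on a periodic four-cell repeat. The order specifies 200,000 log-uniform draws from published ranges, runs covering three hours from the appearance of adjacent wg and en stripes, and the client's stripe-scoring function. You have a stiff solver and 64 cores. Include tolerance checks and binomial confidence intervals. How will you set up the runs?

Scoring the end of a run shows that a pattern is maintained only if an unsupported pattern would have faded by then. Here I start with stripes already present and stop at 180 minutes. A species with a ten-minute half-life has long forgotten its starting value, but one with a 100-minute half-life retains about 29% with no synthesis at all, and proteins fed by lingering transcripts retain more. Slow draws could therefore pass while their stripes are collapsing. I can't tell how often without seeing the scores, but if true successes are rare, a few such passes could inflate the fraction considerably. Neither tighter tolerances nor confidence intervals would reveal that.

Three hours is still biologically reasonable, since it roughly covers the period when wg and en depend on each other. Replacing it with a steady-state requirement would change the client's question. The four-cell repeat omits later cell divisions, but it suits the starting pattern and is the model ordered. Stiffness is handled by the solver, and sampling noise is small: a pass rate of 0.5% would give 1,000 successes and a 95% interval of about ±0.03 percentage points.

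The starting state could also cause false failures, since a network with several stable states can remember an early push long after the molecules have decayed. What would the embryo already contain when the stripes appear? It expresses ci and ptc, so zeroing them creates an artificial interval without Ci repressor, during which Wg might turn en on in the wrong cell. One fixed background would also be out of balance for most draws.

I'll therefore solve the isolated ci and ptc subnetwork for its steady state separately for every set, with En and Hh at zero. Its transcript and protein levels go into the three cells outside the en stripe, the wg and en stripes start at one, and everything else starts at zero. All 200,000 draws will run from both this state and a zero background, giving two three-hour fractions with Wilson intervals. I'll repeat a sample at hundredfold tighter tolerances as the ordered check, and extend the passing runs to flag fading stripes.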